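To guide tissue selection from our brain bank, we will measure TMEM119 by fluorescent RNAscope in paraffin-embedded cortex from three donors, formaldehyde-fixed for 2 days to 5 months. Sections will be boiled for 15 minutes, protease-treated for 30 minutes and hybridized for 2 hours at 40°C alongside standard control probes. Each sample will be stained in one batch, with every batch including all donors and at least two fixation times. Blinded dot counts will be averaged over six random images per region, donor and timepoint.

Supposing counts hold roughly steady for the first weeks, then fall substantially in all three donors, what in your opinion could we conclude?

If this result were to mislead you, the first place I would look is the staining run, because each sample is stained only once and control probes can pass despite moderate differences in sensitivity. To manufacture your curve, though, weak runs would have to coincide with long fixation and be weak enough to explain a substantial fall. Every batch contains all donors and at least two fixation times, so you can check the decline within batches. Unless you group all the late samples together, batch variation should mostly add scatter, and it is an unlikely explanation for this pattern.

The other possible error lies in interpreting a missing dot. A dot requires RNA that is both present and accessible to the probes. Formaldehyde continues to crosslink and modify tissue over months, while your boiling and protease treatments stay constant, so transcripts may become masked as well as damaged. Positive control probes would probably decline too, although an abundant target could still look acceptable, and they would not separate those mechanisms. Masking is likely to contribute, but it does not undermine your purpose, since either mechanism makes tissue perform worse in this assay. Real changes in expression cannot occur during fixation, and comparing within donors holds their disease history and postmortem interval constant.

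I would conclude that prolonged formaldehyde fixation reduces detectable TMEM119 signal under this protocol, and that tissue fixed for no more than the first few weeks is the best choice. Set the working limit at the last timepoint where all three donors remain on the plateau, and match fixation times in later comparisons. Low counts in long-fixed cases should not be read as reduced expression or fewer microglia. If you need those cases, test stronger retrieval first, since your result would not show that their RNA is irretrievably lost.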